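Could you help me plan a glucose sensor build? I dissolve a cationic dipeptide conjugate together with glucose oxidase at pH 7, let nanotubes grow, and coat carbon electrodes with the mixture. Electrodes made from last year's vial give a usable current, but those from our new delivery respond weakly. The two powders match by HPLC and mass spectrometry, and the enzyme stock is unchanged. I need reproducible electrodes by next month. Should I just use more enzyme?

First change the order of mixing. Your enzyme currently meets unassembled peptide, which can inhibit even when finished tubes are harmless. Tubes can form in stored powder, so last year's vial may simply release less monomer. Your purity checks would miss that.

This inhibition is established only for RubisCO and a few related peptides. Check yours by assaying the oxidase alone, with fresh peptide, and with isolated tubes at equal peptide concentration. Examine both powders by electron microscopy too.

If fresh peptide is responsible, prepare it at 10–20 mM in enzyme-free buffer, sonicate briefly, and leave it for three days at room temperature. Spin at about 400,000 g for one hour at 4 °C and discard the liquid, which holds the leftover monomer. Resuspend in clean buffer, and only now add oxidase. After 16–20 hours at 4 °C, pellet, resuspend, and coat your electrodes.

The negatively charged enzyme should cling to the cationic surfaces without being trapped. Confirm that both vials now give similar currents, because aging is too erratic to rely on.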